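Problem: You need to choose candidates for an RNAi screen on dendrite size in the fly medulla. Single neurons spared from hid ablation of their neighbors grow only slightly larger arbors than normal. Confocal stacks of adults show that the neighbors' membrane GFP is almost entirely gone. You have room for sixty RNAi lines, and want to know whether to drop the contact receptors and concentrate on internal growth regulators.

Measure how much neighbor membrane remained during dendrite growth before dropping any receptors. About half can persist two days after hid onset, despite nearly complete adult loss, and may still restrain growth. That figure is only a thinly supported guide. At the start, middle and end of growth, calculate R = mean GFP / mean neuropil counterstain in matched regions, then loss = 1 − mean R(ablated) / mean R(same-stage controls). Include a driver starting at least 36 hours before growth, and use whichever leaves least without disrupting the tissue. If overgrowth increases with earlier removal, keep the receptors in your screen.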